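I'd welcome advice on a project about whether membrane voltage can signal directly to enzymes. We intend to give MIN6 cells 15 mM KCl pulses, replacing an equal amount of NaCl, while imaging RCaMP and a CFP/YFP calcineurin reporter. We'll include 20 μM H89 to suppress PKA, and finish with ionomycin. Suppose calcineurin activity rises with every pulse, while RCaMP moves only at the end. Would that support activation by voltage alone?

Many readers would first suspect an osmotic artefact, but your NaCl substitution keeps osmolarity constant.

The weaker link is that you exclude a messenger because you can't see it, while one of its known targets behaves as though it were there. Such a mismatch often means that the target responds to amounts below the assay's detection limit. An overwhelming positive control doesn't help, because it tests only the top of the range.

In your design, calcineurin is that target, RCaMP sets the limit, and ionomycin is the overwhelming control. You would risk announcing voltage sensing when ordinary Ca²⁺ entry explains the steps. H89 can leave RCaMP flat in KCl-pulsed MIN6 cells even though Ca²⁺ still spikes. The spikes are probably too small for an indicator with a Kd around 1 μM, though how much they shrink is unknown.

Test for them with YC-Nano50, which has roughly twentyfold higher affinity. Because it is itself a CFP/YFP sensor, put it with RCaMP in sister dishes that lack the calcineurin reporter. Use the same pulse schedule with and without H89, applying the drug ahead of the first pulse and in every wash. Make sure that both indicators report each pulse without the drug. Then count reversible YC-Nano50 rises that coincide with KCl and exceed those from buffer exchange. If these continue under H89, report that parallel cells show spikes that RCaMP fails to detect.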